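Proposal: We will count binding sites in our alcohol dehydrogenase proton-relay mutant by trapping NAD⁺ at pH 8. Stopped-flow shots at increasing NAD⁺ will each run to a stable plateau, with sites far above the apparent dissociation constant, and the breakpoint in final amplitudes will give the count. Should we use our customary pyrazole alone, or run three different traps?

Review: The mutation could alter the chemistry that produces your signal, and a change in reporting can pass for a change in the process. Sugar-fed soil, for instance, can release less carbon dioxide from its own organic matter, possibly because microbes respire the sugar while decomposition continues.

Here, sluggish proton release after pyrazole binds could make enzyme closure look slow, even with saturating trap. That error requires inferring something from a rate, however, and you use only final amplitudes. A slower step delays the plateau, but with binding this tight, the breakpoint still falls at one NAD⁺ per site. Use pyrazole alone and read the count as proposed.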